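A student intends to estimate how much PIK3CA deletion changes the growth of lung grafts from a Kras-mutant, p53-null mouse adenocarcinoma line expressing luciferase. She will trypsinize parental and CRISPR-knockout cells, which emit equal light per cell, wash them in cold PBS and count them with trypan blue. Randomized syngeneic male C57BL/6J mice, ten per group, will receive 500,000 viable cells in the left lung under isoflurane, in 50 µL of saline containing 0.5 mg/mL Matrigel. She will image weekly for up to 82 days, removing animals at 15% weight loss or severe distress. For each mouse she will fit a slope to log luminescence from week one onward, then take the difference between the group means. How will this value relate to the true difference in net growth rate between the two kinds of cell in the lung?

Luminescence reflects viable cell number multiplied by light detected per cell. On a log scale, constant differences in delivery, engraftment or tissue depth change the intercept and leave the slope intact. With no growth difference, the groups would give parallel curves even if fewer knockout cells survived injection.

One concern is that the dose could fall below a threshold needed for knockout cells to establish. However, 500,000 cells placed locally in Matrigel is a substantial inoculum, and fitting from week one excludes most initial loss. Poorer seeding would mainly lower the starting signal. Distorting the slope would require near-complete graft failure or strongly density-dependent growth, and nothing given suggests either. Continuing death, including immune killing, properly counts toward net growth.

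A second concern is the measurement range. Large, hypoxic tumours emit less light per cell, while regressing grafts can reach background. Either flattens the fitted line, so terminal plateaus and background readings should be excluded. Welfare removal limits the first effect, and early-removed mice still contribute slopes.

The difference in mean slopes should therefore approximate the true difference in net growth rate over the observed period, with perhaps modest underestimation. With natural logarithms, it is directly a difference in per-day or per-week rates.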